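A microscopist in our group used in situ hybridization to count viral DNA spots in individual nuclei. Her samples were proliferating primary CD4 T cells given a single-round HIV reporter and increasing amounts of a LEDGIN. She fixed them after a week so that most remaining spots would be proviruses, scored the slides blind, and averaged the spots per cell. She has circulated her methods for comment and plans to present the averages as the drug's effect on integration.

Waiting a week before counting spots is the customary way to reduce unintegrated DNA, but it also lets the population change. Reporter-expressing cells appear to be outgrown, whereas cells with drug-silenced proviruses persist. Her controls can therefore lose spots while treated cultures keep them, hiding or reversing inhibition however carefully she scores.

Fixing earlier is insufficient, because imaging also detects unintegrated DNA. She should repeat the experiment and measure integrated copies per cell around day 3 by nested Alu-LTR qPCR, normalized to a single-copy gene. Those values, divided by the vehicle value, give her integration curve.

She should assay the same cultures around day 7 and divide late by early copies at each dose. Treated retention divided by vehicle retention gives the inflation caused by waiting. If it rises with dose, her slides show persisting proviruses. She also needs uninfected slides, since background is roughly 0.1 to 0.2 spots per cell.

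Outgrowth is inferred from few donors, so her own retention ratios should decide whether the late images can represent integration.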